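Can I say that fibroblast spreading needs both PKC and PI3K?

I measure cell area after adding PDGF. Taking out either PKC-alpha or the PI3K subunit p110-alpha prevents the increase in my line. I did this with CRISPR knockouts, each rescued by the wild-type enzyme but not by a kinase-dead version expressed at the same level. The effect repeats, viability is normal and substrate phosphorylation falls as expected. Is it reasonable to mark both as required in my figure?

Yes, mark both. This conclusion goes wrong when it rests on drugs with a common off-target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels, and repeats, viability and phosphorylation cannot expose that. You would then need unrelated inhibitors, activators and direct channel blockers.

Your evidence comes from knockouts with rescue, so there is no inhibitor to hit a channel. Deletion and activity-dependent rescue already agree for each enzyme. Go ahead and report that both kinase activities are required for PDGF-induced spreading in this line.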